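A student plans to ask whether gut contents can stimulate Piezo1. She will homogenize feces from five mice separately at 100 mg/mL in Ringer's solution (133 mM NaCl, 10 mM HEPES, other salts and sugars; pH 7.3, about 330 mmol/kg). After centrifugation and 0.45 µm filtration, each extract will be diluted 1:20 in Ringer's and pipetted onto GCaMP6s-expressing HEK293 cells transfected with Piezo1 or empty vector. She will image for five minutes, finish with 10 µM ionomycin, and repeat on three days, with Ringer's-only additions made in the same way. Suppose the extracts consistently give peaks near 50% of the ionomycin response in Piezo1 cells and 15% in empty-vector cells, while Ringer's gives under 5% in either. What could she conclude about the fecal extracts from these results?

The obvious reading is that something in feces stimulates calcium entry through Piezo1. Because the channel is mechanosensitive, pipetting or osmotic swelling could imitate a chemical stimulus. However, Ringer's added in the same way does almost nothing, and filtration removes coarse particles. The final extract represents only 5 mg of feces per mL of buffered solution, which should shift osmolality by roughly a few percent at most, too little to explain these peaks. The reading therefore holds. The extracts contain filterable material that evokes a largely Piezo1-dependent calcium response, with a smaller background response in empty-vector cells, although its identity and whether it acts directly on the channel remain open.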